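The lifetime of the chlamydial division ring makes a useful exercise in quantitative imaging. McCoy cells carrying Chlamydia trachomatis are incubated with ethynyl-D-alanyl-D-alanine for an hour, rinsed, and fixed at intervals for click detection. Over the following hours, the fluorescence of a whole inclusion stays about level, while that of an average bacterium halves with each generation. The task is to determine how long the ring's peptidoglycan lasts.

The level total is suspicious in a ring that is remodeled at every division. Probe that survives rinsing can replace label as quickly as it leaves, despite excess native dipeptide. Repeat the chase in 125 µM MP265, after verifying that it blocks labeling, and sample from five minutes onward. Fit inclusion totals to A·exp(−kt) + C, where ln(2)/k gives the half-life during arrest. Expect minutes rather than hours. After an hour, remove the drug without adding probe. Reappearing rings demonstrate both a reservoir and active bacteria.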